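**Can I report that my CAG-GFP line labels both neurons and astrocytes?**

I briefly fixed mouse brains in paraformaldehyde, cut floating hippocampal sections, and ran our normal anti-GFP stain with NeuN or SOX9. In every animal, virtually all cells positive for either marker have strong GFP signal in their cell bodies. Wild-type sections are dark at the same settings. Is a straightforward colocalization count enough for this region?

The usual approach is to stain and count double-labeled cells, and its weakness is false negatives. After aldehyde fixation, astrocytes that contain GFP can stain so faintly that a broadly expressed reporter seems neuronal. Anyone facing bright neurons and dim astrocytes should compare heat-retrieved sections with untreated neighbors before concluding anything.

Your astrocytes, however, are already strongly labeled, and virtually all of them score positive. There is no missing population for retrieval to recover, so go ahead with the ordinary count.

Sample fields systematically across the hippocampus and select cells in the marker channel first. Set the GFP cutoff from your wild-type sections. Score each cell in individual confocal planes, because a projection can place a green process over an unrelated nucleus. For NeuN and SOX9 separately, divide double-labeled cells by all cells carrying that marker, and show the value for each animal.

You can then state that the line labels both cell types in the hippocampus. Describe your fixation and antibody in the methods so that others can reproduce the staining.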